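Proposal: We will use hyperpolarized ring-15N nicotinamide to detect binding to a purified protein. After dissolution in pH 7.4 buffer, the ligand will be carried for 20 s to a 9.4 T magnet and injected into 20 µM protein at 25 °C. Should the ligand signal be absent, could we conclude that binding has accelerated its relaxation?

Review: This design reads disappearance as evidence, although the reporter makes a journey before meeting its target. Anything that destroys it along the way will imitate a positive result.

At neutral pH, this nitrogen can lose over 99.9% of its polarization while crossing low field, possibly through proton exchange. You could therefore infer binding from a ligand that arrived with no signal. Findings vary among groups, so check delivery with a protein-free shot.

I recommend transfer in ordinary water at pH 12–13, using 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH. This should work without a protective additive or transfer magnet. The lifetime keeps growing far above the pKa of 3.35, whereas D2O offers no rescue at neutrality and can do harm in base. Since your protein needs neutral conditions, add pretitrated acid at the magnet immediately before injection, mixing thoroughly and fast. A few seconds of shaking in the stray field can cost up to 80%. Interpret a loss as binding only if an identically neutralized blank retains clear signal.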